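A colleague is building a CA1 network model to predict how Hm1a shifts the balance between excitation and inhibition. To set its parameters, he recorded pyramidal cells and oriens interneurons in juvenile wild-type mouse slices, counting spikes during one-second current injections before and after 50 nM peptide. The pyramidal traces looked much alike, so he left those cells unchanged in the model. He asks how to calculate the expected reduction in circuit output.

That calculation must wait, because similar step responses do not establish that pyramidal cells are unaffected. Somatic injection probably bypasses dendritic amplification of synaptic input. In both cell types, he should omit blockers, set Schaffer collateral shocks to evoke about five spikes in ten trials at 1 Hz, and retest in Hm1a without altering the intensity. He should expect spike probability to climb in pyramidal cells as well as interneurons, even with inhibition working. The model should be fitted to those changes, checked against vehicle, since output may actually increase.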